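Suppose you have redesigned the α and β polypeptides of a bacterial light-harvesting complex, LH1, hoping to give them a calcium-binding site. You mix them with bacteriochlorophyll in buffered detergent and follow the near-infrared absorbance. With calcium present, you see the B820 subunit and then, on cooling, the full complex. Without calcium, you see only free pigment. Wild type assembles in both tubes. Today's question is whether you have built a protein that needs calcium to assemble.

You cannot answer until you know how salty the buffer was. A marginally stable pair can lose all detectable calcium-free assembly at an ionic strength of only about 0.06 M, so an ion that merely helps will look essential. Your wild type offers no protection, because it tolerates much more salt. Ask the question near 0.02 M.

Begin with the arithmetic. Ionic strength is I = ½Σcz², where you sum over every ion, with c its molar concentration and z its charge. Tris at 50 mM and pH 8.5 contributes about 0.015 M. Just 50 mM NaCl takes that to 0.065 M. The classic 50 mM phosphate at pH 7.5 is worse, at about 0.12 M, and it precipitates calcium.

Now comes the step that matters most. Weigh 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, and leave out the salt. Do not back-titrate, since that puts ions back.

Take matched α and β partners, because wild-type β may fail with an engineered α. Add pigment, and dilute octyl glucoside from 0.9% through 0.75% to about 0.64%, scanning for the best B820. Divide the sample, give half 5 mM CaCl₂, and cool both to 4 °C. That addition contributes 0.015 M, so also prepare a calcium-free tube with 15 mM NaCl. Count any chelator too. Then repeat with rising salt.

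Judge yield by B820 and LH1 relative to free pigment. Treat peak position as another question, since yield can rise without a shift. You might also try the donor species' carotenoid, which can help when calcium is present.

If assembly appears without calcium and improves with it, report enhancement, with the fold change and ionic strength. If none appears, say only that none was detected under those conditions. The evidence for these salt limits is narrow and the mechanism unknown, which is why you run your own series.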